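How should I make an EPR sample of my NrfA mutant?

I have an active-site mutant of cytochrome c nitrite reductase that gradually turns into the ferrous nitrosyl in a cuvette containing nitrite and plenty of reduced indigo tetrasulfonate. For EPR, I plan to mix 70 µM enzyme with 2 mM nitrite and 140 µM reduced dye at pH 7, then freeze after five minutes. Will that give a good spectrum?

You now have only two equivalents of reductant. Turnover will drain them, leaving nothing to rebuild the nitrosyl as NO escapes, so you could lose half the signal or more. Excess NO drives that dissociation backward.

Incubate anaerobically for 30 minutes, then add 30 equivalents of the NO donor DEANO (about 2.1 mM) from a 20 mM stock at pH 11 or above. Cap it and wait another hour before freezing, since mutants can form the nitrosyl very slowly. These are working values, so check occupancy by counting spins against Cu-EDTA.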